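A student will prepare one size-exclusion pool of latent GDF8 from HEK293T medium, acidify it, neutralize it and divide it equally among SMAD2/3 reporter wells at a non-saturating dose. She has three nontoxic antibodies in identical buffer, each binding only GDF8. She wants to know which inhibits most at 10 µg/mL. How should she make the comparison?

The experiment uses a pathway-wide response to follow one member of a mixture. Where other members contribute, the total exaggerates the one of interest. That may well happen here, because acid can produce unrelated reporter activity in partly purified medium, possibly from latent TGFβ. A GDF8 concentration read from these wells could be too high.

To spoil a ranking, however, the extra activity would have to differ between treatments. Every well receives the same amount of the same activated pool, and the antibodies act only on GDF8. The background is therefore common to all. Since the response rises with active ligand, the antibody leaving least GDF8 active still gives the lowest signal.

She should simply run replicate wells for each antibody, with the usual irrelevant-antibody control, and choose the one that reproducibly lowers the signal most.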